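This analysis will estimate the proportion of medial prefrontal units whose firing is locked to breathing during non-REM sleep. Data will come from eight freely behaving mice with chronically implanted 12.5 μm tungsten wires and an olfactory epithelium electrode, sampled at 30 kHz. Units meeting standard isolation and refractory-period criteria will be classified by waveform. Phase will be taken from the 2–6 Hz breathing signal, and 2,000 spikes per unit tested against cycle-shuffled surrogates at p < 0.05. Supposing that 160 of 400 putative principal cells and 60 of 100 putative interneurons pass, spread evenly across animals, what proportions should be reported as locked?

I first want to know whether anything besides neural timing could tie detected spikes to breathing. Respiration can move the brain slightly, changing spike amplitudes so that some drop out of a cluster at one phase. But these are fine, chronically implanted wires in sleeping animals, and the units are well isolated. Motion would have to remove an appreciable share of spikes at a consistent phase in a large fraction of units across all eight mice. That seems unlikely, and plotting spike amplitude against phase would expose it.

Next I wonder whether the test favours interneurons because they fire faster. It would if I used every spike, but fixing the count at 2,000 gives both classes comparable sensitivity. Bursting makes spikes less independent, although cycle-shuffled surrogates that retain spike train structure largely account for that, as well as for the uneven shape of a breath. Very weak locking may go undetected, so I would state the spike count and make clear that the estimate covers units active enough to reach it.

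Then I consider chance passes. With no locking at all, I would expect about 20 principal cells and five interneurons to pass, against the 160 and 60 observed. If I assume that every truly locked unit is detected and 5% of the rest pass by chance, the underlying fractions come to roughly 37% and 58%. That is a small adjustment, and missed weak locking would push the other way. The even spread across animals also tells me that no single mouse is driving the result.

I would report 40% of putative principal cells (160 of 400) and 60% of putative interneurons (60 of 100) as significantly locked to breathing during non-REM sleep, at p < 0.05 with 2,000 spikes per unit. That is 44% of the sampled units overall, against a chance expectation of 5%.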